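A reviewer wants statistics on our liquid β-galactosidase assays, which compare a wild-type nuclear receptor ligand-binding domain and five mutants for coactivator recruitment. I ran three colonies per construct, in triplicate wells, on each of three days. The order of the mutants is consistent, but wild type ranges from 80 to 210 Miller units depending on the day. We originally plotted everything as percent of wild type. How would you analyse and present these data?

I'd analyse log-transformed Miller units with day as a blocking factor. Your day effect probably scales all constructs together, and taking logs makes it additive. Avoid testing the percentages, because fixing wild type at 100 hides its variance.

- Average the triplicate wells for each colony, take logs, then average the three colonies. This leaves 18 values, with n = 3 independent experiments per construct.
- Fit a two-way ANOVA with construct and day, without an interaction, and use Dunnett's test to compare each mutant with wild type. In Prism, this is repeated-measures one-way ANOVA matched by day, assuming sphericity.
- Back-transform the differences and report them as percent of wild type, with 95% confidence intervals and adjusted P values.
- Plot Miller units on a log axis, with colonies as faint points and daily means as larger symbols, coloured by day. Your percentage plot can become a second panel showing the intervals.

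A mixed model with day and day-by-construct as random effects is better if colonies are missing. Check the residuals, and report mutants indistinguishable from empty vector as being at background, since logs of near-zero readings are unstable.

The legend could read: "Three independent experiments were performed, each with three colonies assayed in triplicate. Log-transformed daily means were compared by ANOVA, blocked by day, with Dunnett's test."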